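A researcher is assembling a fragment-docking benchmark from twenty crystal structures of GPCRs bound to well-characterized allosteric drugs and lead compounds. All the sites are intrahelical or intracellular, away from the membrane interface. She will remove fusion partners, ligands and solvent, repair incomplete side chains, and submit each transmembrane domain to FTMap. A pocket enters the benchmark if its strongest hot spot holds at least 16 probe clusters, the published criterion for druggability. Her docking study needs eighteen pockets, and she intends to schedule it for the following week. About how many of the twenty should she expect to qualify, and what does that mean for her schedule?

These pockets all bind real ligands, and the structures are in their bound conformations, so I expect FTMap to find most of them. Keeping away from the membrane interface removes the most obvious mismatch with a method developed for soluble proteins. Repairing side chains could obstruct an occasional pocket, and cutting out a fusion partner could leave an artificial crevice, but neither should affect most of the set.

Finding a site is different from putting 16 clusters in it, though. FTMap keeps only about six clusters for each of its sixteen probe types, so roughly 96 are shared across the whole protein. The count therefore depends on what else is competing for them.

That makes me reconsider the cleanup. Removing the ligands empties the allosteric site, but it also leaves any separate orthosteric cavity open, and that is often an excellent probe sink. The intracellular cavity can take more, as can grooves normally covered by lipid. Even a pocket far from the membrane pays for those exposed surfaces. A large pocket may also divide its share among neighbouring hot spots, while her rule credits only the strongest. A proven drug site could easily rank second or third with 10 to 15 clusters.

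She needs a 90 percent pass rate, which seems unlikely under that competition. My estimate is about twelve of the twenty, plausibly nine to fifteen. I am unsure of the exact number, but fairly confident that it will fall short of eighteen.

She should map all twenty now and leave next week's booking provisional. Since the bound ligands already establish that these pockets are tractable, I would base admission on that evidence and report cluster counts as a descriptor. If the cutoff must stay, she should allow time to assemble roughly thirty or more candidates.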